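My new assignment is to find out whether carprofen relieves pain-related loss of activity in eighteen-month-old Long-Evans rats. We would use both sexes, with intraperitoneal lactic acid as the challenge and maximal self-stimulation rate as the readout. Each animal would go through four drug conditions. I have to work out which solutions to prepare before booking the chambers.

I cannot assume one strength suits everyone. In young Fischer 344 rats, 1.8% reduces maximal rate only in females, while 5.4% slows males but may impair females for weeks. Results vary across labs, and my rats differ in strain and age, so I will check them. A few of each sex will get saline, 0.9% and 1.8% on separate days, with small increases if needed and original baselines regained between injections. If one strength gives similar, partial, reversible drops, I will share it. Otherwise, I will try matching drops with separate strengths and analyze each sex alone.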